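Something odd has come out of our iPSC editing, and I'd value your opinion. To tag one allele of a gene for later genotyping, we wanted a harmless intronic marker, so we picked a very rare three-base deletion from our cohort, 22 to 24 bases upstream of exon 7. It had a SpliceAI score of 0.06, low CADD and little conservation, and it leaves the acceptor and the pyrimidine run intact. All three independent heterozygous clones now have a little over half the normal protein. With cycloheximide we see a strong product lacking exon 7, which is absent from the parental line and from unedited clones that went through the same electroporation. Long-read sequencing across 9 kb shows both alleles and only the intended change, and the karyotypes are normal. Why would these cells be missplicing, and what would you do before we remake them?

Your deletion has very probably removed or disrupted the branchpoint for exon 7. Positions -22 to -24 are typical for one, and branchpoints are easily missed by SpliceAI, CADD and conservation. Skipping followed by nonsense-mediated decay would explain both the cycloheximide product and the loss of nearly one allele's worth of protein. Three independent clones and your controls make an editing artefact very unlikely.

First, check all three deleted bases against mapped branchpoints with BPHunter, and run both alleles through LaBranchoR or Branchpointer. Look for loss of the branch adenine or the thymine two bases upstream, especially if the intron has no other branchpoint. Also check whether the deletion junction creates an AG between the branchpoint and acceptor, the next likeliest explanation. Sequence the skipped product to confirm a premature stop, and use a transcribed heterozygous SNP, if available, to assign it to the edited allele. For direct evidence, compare wild type, deletion and branch adenine point mutant minigenes.

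Before remaking anything, search your long reads for a natural heterozygous variant, which might provide a tag without editing. Otherwise, choose a common variant with many healthy homozygotes, at least 100 bases from either exon and outside regulatory elements and mapped branchpoints. Test it in a minigene even if SpliceAI scores it zero, then check protein and cycloheximide-treated RNA in the new clones.

Keep the present clones as a partial loss-of-function model, and revisit the cohort carrier, because this deletion could be clinically relevant.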